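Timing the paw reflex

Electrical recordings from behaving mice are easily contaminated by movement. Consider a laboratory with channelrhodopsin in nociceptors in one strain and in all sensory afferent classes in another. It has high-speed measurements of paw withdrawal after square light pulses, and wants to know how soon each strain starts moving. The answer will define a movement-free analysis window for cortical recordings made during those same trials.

The appropriate stimulus depends on the claim being made. When the claim is that two strains process sensory input similarly, pulses alone are weak evidence, because sudden illumination synchronizes firing. Such work calls for slow ramps too, with comparisons of each animal's median latency and variability.

Here the latencies serve to mark movement in recordings from the very same pulse trials. Nothing is being inferred about other time courses of light, and behavior during a ramp would have no bearing on the window. Ordinary pulse analysis is sufficient.

Measure from light onset to the first paw movement, and plot a histogram for each strain and intensity. If fast and slow clusters appear, divide them at the trough, which may lie near 75 ms but should be located in the data. Report the proportion and latency of each cluster, identifying individual mice.

Finally, close the analysis window before the earliest movements, allowing a margin for timing error. An overall mean would be a poor boundary, since it can fall well after the fast responses have begun.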